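Living material takes time to lose the effects of its last surroundings. A retinal cell tested in darkness can respond more strongly after a spell of light, probably because suppression in its circuit has eased. Repeated dark checks can thus conceal a deteriorating recording.

A predatory bug switched between rich food and poor prey every two days eats far fewer of those prey than one confined to them, probably because it draws on reserves. The mechanisms are unrelated, but in both cases matching the present conditions leaves the past unmatched.

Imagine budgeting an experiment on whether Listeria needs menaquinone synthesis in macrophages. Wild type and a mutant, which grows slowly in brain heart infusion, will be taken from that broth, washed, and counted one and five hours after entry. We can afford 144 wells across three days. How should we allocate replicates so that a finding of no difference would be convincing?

Every replicate would inherit the same prelude, and a bias from prior conditions does not average out. Broth takes the place of the light or the rich meal, and the hours in macrophages are the interval it can still influence. Like the bug, the mutant probably has reserves. More wells would lend precision to a false claim of dispensability.

Mutants that grow badly in broth can nonetheless multiply normally in macrophages for hours, so spend the wells on different histories. Grow both strains overnight in defined medium with either ample or limiting menaquinone, piloting about 25 ng/ml for the latter. Test each with and without a separately titrated add-back. Eight conditions, at two times, in triplicate on three days, fill 144 wells. If the depleted mutant lags and add-back rescues it, infer a need for synthesis. If it keeps up, follow it over more generations before declaring no difference.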